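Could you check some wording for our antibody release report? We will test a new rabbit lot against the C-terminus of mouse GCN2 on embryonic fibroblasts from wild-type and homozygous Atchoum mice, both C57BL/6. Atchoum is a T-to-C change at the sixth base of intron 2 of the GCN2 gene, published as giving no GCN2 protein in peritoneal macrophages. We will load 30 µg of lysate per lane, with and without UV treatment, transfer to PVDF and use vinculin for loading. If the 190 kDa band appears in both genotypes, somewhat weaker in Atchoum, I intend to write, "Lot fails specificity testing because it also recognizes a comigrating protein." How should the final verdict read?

A band in a negative control counts against an antibody only if that control really lacks the protein, so start with what the Atchoum cells carry. Their GCN2 coding sequence is intact. The change lies at the sixth base of the intron, which helps the splicing machinery recognize the donor site but is much less critical than the first two bases. Such a site can still yield some correctly spliced message. An abnormal message that keeps the reading frame could also give nearly full-length protein with the C-terminus present, and a small deletion would be hard to see at 190 kDa.

Next, consider the cells. The absence of protein was described in macrophages, and you are using embryonic fibroblasts. Splicing efficiency and expression differ between cell types, and a sensitive new lot may reveal small amounts. A weaker band at the right size is therefore just what a good antibody could show with a leaky allele. A cross-reacting protein beneath the true band would look the same.

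The remaining steps cannot separate these explanations. UV activates GCN2, but eIF2α phosphorylation would be only indirect evidence, because other kinases share that substrate. Vinculin checks loading without identifying the band. Transfer of a large protein to PVDF can be incomplete, but that would not create a band, and the shared C57BL/6 background makes strain differences unlikely. You need cells that cannot make the epitope.

Write: "Specificity not established. The 190 kDa band is reduced but present in Atchoum fibroblasts, which may retain GCN2 because the splice-site mutation could be leaky. This result does not demonstrate cross-reactivity." Hold the lot until it is tested on fibroblasts with a verified deletion removing the epitope. Residual GCN2 is likely but unproven; I am confident this blot alone cannot justify failure.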